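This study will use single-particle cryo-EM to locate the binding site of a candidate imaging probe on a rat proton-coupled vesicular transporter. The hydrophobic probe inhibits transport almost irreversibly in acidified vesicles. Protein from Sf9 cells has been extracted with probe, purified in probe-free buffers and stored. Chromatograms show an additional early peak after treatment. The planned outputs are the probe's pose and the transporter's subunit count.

A rushed analysis could fit probe into a vacant site and count host proteins as transporter subunits. Extraction dosing does not ensure occupancy, and early elution proves neither binding nor oligomerization. We will therefore treat purified protein with 100 µM probe, in molar excess, on ice for two hours, as binding may occur without acidification. Subunit assignment will follow mass spectrometry against host sequences. Because other laboratories report mixed outcomes, we will reconstruct samples with and without this treatment and model only ligand supported by density.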